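When an acceptance rule describes the usual positive, its mistakes fall on the unusual ones. I found this twice in today's reading. Fast, hot digestion of bacterial proteins can leave long peptides with several uncut sites. A database search permitting only two such sites never considers many of them, and cannot show what it has missed.

The other case concerns small suppressor cells from mouse tumours. Their proton currents are minute, and leak drags the measured reversal voltage toward zero. Conventional requirements would probably discard many good recordings, so the channel is better identified by its responses to pH and a blocker.

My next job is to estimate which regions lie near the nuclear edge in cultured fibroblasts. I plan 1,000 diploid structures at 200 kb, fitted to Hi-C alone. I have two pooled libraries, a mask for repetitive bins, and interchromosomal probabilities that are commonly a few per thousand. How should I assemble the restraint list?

Any list requires an entry rule, and one modeled on prominent signals would bar the small ones unexamined. Rare contacts are my long peptides and minute currents. Collectively they position the chromosomes, so I could get a tidy fit with the wrong regions at the edge. The recordings need a different test, whereas my problem, like the search, calls for a wider limit.

I will take the interchromosomal cutoff to about 0.002. Stopping at 0.008 would still lose essential contacts, however close to the sampling limit they seem. I will add them in order of falling probability, converge each stage, and compare radial profiles across the last stages and independent runs. Nothing lower has been tested, and the evidence is simulated, so I will also check my peripheral regions against lamin DamID.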